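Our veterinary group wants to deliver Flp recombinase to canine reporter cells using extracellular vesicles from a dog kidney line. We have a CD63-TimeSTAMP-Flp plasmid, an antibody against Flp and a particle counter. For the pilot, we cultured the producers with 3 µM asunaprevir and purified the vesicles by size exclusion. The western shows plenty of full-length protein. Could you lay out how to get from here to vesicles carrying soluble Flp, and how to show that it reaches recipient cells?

A dominant full-length band forms when the anchor sorts the fusion into vesicles while asunaprevir blocks the linker's NS3 protease. Clearing the drug and warming the sample sounds like the natural next move, but it releases next to nothing, even over days. Plan on the cleaved share being settled by the time you isolate the vesicles.

1. Start again with no asunaprevir between transfection and purification. This change matters most. Cleavage appears slow enough that some fusion reaches vesicles anyway. Keep one flask at 3 µM as an uncleaved reference, and transfect another with unanchored Flp.

2. Collect at around 48 hours, purify, and use or freeze the material. If release is poor, alter production and prepare another batch.

3. If cloning is possible, also build a version with the Synechocystis DnaB mini-intein, which can supply more free cargo. Include C1A to prevent N-terminal cleavage and S155D to favor release.

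4. Blot lysates and equal numbers of particles. Unanchored Flp should be scarce or absent in vesicles. Record free/(free + fusion), but select on free Flp per particle, because a well-cleaved batch may contain little protein.

5. Compare aliquots held for 0 and 24 hours at 37 °C to see whether your construct is an exception.

6. Digest vesicles with protease, with and without detergent. Luminal Flp should survive unless detergent is present.

7. Assess delivery as a separate question, since cargo can remain in endosomes. Titrate chloroquine around 50 µM, watch viability, and score recombination at 48 hours. Fusogen-bearing Cre vesicles on a Cre reporter offer a positive control that needs no chloroquine.

The support for this plan is narrow, being mainly blots of CD63 and Cre from HEK293-derived cells, with delivery established only for the intein. Let your own comparison confirm the ranking for Flp in dog cells.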